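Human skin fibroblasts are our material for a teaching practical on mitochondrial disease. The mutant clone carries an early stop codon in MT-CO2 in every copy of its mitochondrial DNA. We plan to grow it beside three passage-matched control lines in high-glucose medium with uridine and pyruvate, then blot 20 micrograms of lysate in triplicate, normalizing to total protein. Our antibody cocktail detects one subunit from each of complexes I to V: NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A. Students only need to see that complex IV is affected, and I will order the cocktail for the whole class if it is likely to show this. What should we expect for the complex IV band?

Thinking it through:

The complex IV antibody in this cocktail recognizes MT-CO2, the very protein your mutation interrupts. With an early stop in every mitochondrial genome, there are no normal copies to supply full-length protein, and no nuclear gene substitutes for it. Any short fragment would be unable to assemble and should be degraded. Even if it lingered and kept the epitope, it would run well below the normal position. Readthrough of the stop should be far too rare to restore an appreciable band.

Could the defect be lost during culture? Cells without complex IV cannot respire, but high glucose supports glycolysis, pyruvate lets them regenerate NAD+, and uridine bypasses the step in pyrimidine synthesis that needs the respiratory chain. They may grow slowly, but they should provide enough lysate, and there is no normal mitochondrial DNA in the clone for selection to favor.

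On the gel, MT-CO2 runs at around 22 kilodaltons, near NDUFB8 at around 18, but these bands normally separate, and the control lanes will show students which is which. NDUFB8 may also weaken, because severe complex IV loss can secondarily reduce complex I. That would matter if you wanted to demonstrate an isolated defect, but it does not obscure the point that complex IV is affected. Poor extraction or transfer could remove a small membrane protein too, yet that would affect the three controls alongside it. Twenty micrograms is ordinarily enough to see the band, and total protein staining, with SDHB and ATP5A in the same lane, will show that the mutant sample was loaded and contained mitochondria.

You should expect the complex IV band to be absent or barely detectable in the mutant and clearly present in all three controls. I am very confident of that, so go ahead as planned and order the cocktail for the class.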